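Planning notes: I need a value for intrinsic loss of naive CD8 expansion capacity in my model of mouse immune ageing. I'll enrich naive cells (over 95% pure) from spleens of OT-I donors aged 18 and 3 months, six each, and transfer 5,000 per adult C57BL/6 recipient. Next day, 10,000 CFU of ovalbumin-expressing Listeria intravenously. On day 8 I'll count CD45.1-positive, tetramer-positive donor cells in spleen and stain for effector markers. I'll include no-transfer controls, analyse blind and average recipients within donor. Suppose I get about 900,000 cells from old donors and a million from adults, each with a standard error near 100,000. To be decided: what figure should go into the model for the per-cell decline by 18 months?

Let's follow the cells from donor to count, starting with the receptor. Could OT-I hide ageing? Fixing the receptor removes changes in repertoire and precursor number, which we want removed when measuring a per-cell property. The cells still come from an aged animal, and both groups respond in adult hosts. Strong stimulation could miss a defect confined to weak antigens, but that limits how far we extrapolate without biasing this comparison.

Next comes enrichment. Selecting naive cells removes the memory-like cells that accumulate with age, which again suits our question. Even if the remaining impurities did not expand at all, they would change the effective input by under 5%, well inside our uncertainty. Both groups share the same buffers, injection and CD45.1 marker, and eight days gives little scope for that marker to provoke rejection. Tetramer and effector stains touch the cells only after expansion, so they cannot alter it, while the no-transfer mice check our gate.

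Could the infection impose a ceiling that makes both groups look alike? Large transfers can do that. Here, assuming roughly 10% engraftment, about 500 cells become a million, or some eleven net doublings. Some competition is possible, but losing just a tenth of those doublings would halve the yield, so compensation would have to be nearly complete to hide a substantial defect. Nothing here points to that.

So we take 900,000 over a million and enter a relative expansion capacity of 0.90, a decline of about 10% by 18 months. The ratio's standard error is about 0.13, giving a rough 95% interval of 0.65 to 1.25. We should carry that range into the model and describe the result as little or no detectable intrinsic loss in day-8 expansion to a strong antigen, compatible both with no decline and with a loss of up to about a third.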